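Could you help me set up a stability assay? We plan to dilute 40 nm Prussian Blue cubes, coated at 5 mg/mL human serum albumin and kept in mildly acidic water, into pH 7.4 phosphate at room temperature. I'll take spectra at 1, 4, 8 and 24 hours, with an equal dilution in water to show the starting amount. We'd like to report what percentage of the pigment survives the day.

Add a reading immediately after mixing into phosphate, and make that your 100%.

On entering this buffer, your particles will lose about a fifth of their peak height within seconds, and the maximum will move from roughly 710 to 685 nm. A reversible acid-base equilibrium drives this change. Decomposition is a separate process that takes hours. With your coating, expect it to remove about a sixth of the remaining absorbance in a day. Your water dilution would make the loss look like roughly a third.

Here is how I would run it.

1. Set the instrument to 690 nm and blank it with phosphate before adding any particles.
2. Add stock to the buffer, mix and read at once. Start replicates one at a time so that each has a prompt first reading.
3. Take your four later readings at the same wavelength. Hold the pH at 7.4, since drift changes absorbance by itself.
4. Calculate percent remaining as 100 × A(phosphate, time t) / A(phosphate, time zero). Use measured starting values, never a fixed 20% adjustment, and give any additional buffer its own.

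That curve covers only what happens after mixing. Complete reversal of the step in phosphate is unproven, so examine the first moments separately. Dilute stock equally into water and phosphate, and scan both immediately and over five minutes. Then acidify a freshly buffered aliquot to the pH of the water sample and multiply its absorbance by final volume over initial volume. Record any shortfall against water as possible early loss. Avoid ending near pH 5, where these particles aggregate and scattering lifts the whole spectrum.

For your headline figure, report the 24-hour absorbance as a percentage of the immediate reading in phosphate.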